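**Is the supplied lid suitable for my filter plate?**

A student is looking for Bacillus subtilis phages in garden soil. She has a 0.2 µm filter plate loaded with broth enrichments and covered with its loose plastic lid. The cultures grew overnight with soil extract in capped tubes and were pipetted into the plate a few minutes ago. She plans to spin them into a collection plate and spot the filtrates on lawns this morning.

Yes, provided the lid is suitable for the centrifuge. Loose covers cause trouble when hosts incubate for hours in membrane-bottom wells resting on a sample. Those wells lose liquid and yield less phage, so each needs sealing with adhesive PCR film. Here, enrichment has already taken place in capped tubes, and the plate holds the liquid only briefly for filtration. Keep the lid, leave the underdrain attached, balance the rotor and spin at 2,000 × g for 10 minutes. Then spot the filtrates and read the lawns as usual.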